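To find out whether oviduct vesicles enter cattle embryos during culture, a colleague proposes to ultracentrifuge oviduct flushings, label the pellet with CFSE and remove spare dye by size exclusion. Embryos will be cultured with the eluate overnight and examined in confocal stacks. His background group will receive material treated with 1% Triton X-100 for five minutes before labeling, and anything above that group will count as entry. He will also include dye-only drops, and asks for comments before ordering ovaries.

The background group needs testing before it sets the threshold. Ultracentrifuged vesicles from the 231-Br breast cancer line, handled in this order, still make vesicle-like puncta on cultured cells, and fluorescence does not clearly fall. That happens with dye-only and medium controls both low. Oviduct material may or may not respond the same way, but if it does, he could wrongly conclude that nothing enters. Dropping the group would leave the puncta unidentified.

He should divide a single pellet into mock and Triton halves, label and purify them identically, and compare particle counts, fluorescence and electron micrographs. Replicate embryo groups should then receive equal eluate volumes, beside buffer, dye-only and identically processed flushing-medium controls.

If labeled particles or puncta remain, a higher detergent-to-particle ratio and longer exposure are a reasonable first attempt, with the whole check repeated to learn whether they work. Remaining signal would not rule out vesicle entry. My recommendation is to accept his threshold only if the Triton group matches dye-only, and otherwise to report embryo-associated CFSE-labeled material while he traces its source.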